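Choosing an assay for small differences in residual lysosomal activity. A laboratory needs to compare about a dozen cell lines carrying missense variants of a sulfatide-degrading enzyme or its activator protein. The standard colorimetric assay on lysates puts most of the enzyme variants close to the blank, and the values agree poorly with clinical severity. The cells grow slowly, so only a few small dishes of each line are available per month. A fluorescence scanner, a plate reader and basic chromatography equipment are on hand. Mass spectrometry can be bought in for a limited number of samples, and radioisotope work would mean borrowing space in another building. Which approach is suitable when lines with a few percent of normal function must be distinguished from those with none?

Use fluorescent sulfatide loading in intact cells, followed by TLC and scanning. It tests enzyme and activator together in the lysosome, and a long chase lets slow turnover accumulate. The colorimetric assay suffers from background sulfatase activity and misses activator defects entirely.

1. Optimize on normal and null cells first, preferably with a longer-chain fluorescent analog, since short-chain ones can bypass the activator. Confirm this with an activator-deficient line.
2. Per 35 mm dish, dissolve 5 nmol of NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD and load for six hours. This cationic reagent can deliver more of the anionic lipid than albumin does. The gain may vary by cell type, so check uptake and viability against 2 to 5 nmol on albumin for 24 hours.
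3. Wash, then chase for one and four days. The early point separates mild variants, and the late one separates severe variants from nulls.
4. Extract both cells and chase medium, because products largely leave the cells, and express all products as a percentage of recovered fluorescence.
5. Run three independent experiments, each with normal and null controls. Mix their extracts to check that 1%, 2% and 5% of the normal product signal are detectable.

Turnover is not proportional to enzyme activity, so treat the results as a functional ranking.

Save mass spectrometry, using deuterated sulfatide, for lines that remain indistinguishable from null or whose results conflict with the clinical picture. A fluorogenic plate assay is convenient for screening enzyme variants, but still has the specificity problem. Radiolabeled sulfatide is sensitive, though only worth the move if both fluorescence and mass spectrometry fall short.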